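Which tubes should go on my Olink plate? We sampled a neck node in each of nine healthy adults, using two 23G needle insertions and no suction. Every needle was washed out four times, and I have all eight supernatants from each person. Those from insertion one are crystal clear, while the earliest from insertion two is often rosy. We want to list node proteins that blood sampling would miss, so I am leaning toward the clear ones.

These samples arise when microliters of fluid creep into a needle and are diluted about a hundredfold, so a clear tube may contain very little. Choose the earliest wash from insertion two, which is usually richer and more alike across people. Its tint does not mean blood explains the signal. Test that with matched finger-prick blood, drawn into the same needle type, washed out with 1 mL of PBS, and processed identically. List proteins detected only in the aspirate. The advantage is not firmly established, so run both insertions for a few people.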